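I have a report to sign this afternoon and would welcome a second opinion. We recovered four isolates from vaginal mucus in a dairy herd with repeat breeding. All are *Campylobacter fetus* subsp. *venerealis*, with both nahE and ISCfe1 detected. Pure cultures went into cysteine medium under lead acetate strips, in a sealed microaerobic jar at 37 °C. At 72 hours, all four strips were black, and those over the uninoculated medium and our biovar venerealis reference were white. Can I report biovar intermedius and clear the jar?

Yes, you can report all four as biovar intermedius today.

The time to hesitate over a three-day result is when a test isolate leaves its strip white. Some intermedius isolates release H₂S slowly and look like biovar venerealis at that stage. Such cultures need another reading on day five, followed by L-cysteine transporter PCR if nothing has changed. Your four have already blackened their strips, and blackening counts whichever day it is seen. Two more days could not alter their assignment.

The other things that could undermine a positive are covered too. Subspecies *fetus* usually makes H₂S as well, but finding both nahE and ISCfe1 establishes that you have subspecies *venerealis*. Your cultures were pure and both negative controls stayed white, so nothing points to contamination.

Record the control readings and clear the jar as you normally would. The report can say, "*Campylobacter fetus* subsp. *venerealis* biovar intermedius was isolated. The subspecies was established by PCR, and H₂S was detected in cysteine medium by lead acetate strip at 72 hours."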